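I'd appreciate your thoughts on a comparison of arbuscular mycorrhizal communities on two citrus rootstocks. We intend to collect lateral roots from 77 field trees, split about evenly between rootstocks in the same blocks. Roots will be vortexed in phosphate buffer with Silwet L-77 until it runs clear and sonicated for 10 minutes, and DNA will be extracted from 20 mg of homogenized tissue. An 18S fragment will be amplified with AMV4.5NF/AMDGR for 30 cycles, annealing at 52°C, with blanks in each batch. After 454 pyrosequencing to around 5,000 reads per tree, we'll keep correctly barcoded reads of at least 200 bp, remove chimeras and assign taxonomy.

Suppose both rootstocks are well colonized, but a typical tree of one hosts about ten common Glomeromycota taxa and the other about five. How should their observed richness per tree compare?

Washing with Silwet and sonicating is a routine best known from fine, herbaceous roots, and it relies on the organisms of interest being protected inside the tissue. That holds for citrus mycorrhizae. You will lose external hyphae and spores, but the hyphae, arbuscules and vesicles within the cortex should remain. Taxa that invest mostly in soil mycelium may be underrepresented, but erasing your contrast would require the richer rootstock's extra taxa to be almost entirely external, which is unlikely for common colonizers.

A small tissue sample also assumes that most of the root is colonizable. Citrus laterals become woody and shed their cortex as they thicken, so 20 mg of old root could contain little fungus. Here, though, both rootstocks are well colonized, and homogenizing before subsampling evens out the patchiness. An aliquot from a pool of fine laterals should contain ample template from each common taxon.

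Finally, the primers can amplify non-target fungi, which reduces useful depth. Even if only a fifth of the 5,000 reads were Glomeromycota, a taxon making up 2% of that community would yield about 20 reads. The amplicon, at roughly 250 to 300 bp, also clears your length filter. Losing common taxa would take a much more severe shortfall than is likely in these roots.

I would expect the richer rootstock to show clearly higher observed richness, at roughly ten common taxa per tree against five, and 38 or so trees per group in shared blocks should reveal that comfortably. The absolute counts may shift because this 18S fragment merges some close relatives, while rare taxa and 454 errors add to both totals and can soften the ratio. Use fine roots of similar diameter from both rootstocks, and compare Glomeromycota taxa at equal read depth with the same minimum abundance threshold. The plan is suitable for the comparison you want.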